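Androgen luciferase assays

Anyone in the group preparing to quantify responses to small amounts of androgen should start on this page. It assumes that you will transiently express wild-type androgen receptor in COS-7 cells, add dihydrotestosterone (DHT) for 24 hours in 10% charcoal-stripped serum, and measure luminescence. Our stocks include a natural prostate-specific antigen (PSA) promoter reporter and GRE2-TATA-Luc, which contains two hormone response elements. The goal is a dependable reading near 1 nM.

Choose GRE2-TATA-Luc for work near 1 nM. Under these COS-7 conditions it gives about 25-fold induction, while PSA, though strong at 10 nM, remains close to baseline despite tight hormone binding.

1. Transfect both reporters in parallel first, because outcomes depend on the laboratory.
2. Apply vehicle and 0.1, 1 and 10 nM DHT, since the highest dose distinguishes an insensitive reporter from a failed assay.
3. Inspect vehicle readings before dividing by them, as high background hides induction.
4. Proceed with GRE2-TATA-Luc once it responds clearly at your working dose.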